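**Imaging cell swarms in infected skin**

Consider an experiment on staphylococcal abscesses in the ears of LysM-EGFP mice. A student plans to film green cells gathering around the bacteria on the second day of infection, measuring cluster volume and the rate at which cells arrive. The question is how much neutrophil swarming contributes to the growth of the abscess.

The LysM-EGFP reporter marks both neutrophils and monocytes, and the difference in their brightness is not fixed. In uninfected C57BL/6 spleens, neutrophils are bright and monocytes intermediate. During established systemic Listeria infection, intensity ceases to discriminate between them in that organ. Whether staphylococcal infection does the same in skin has to be determined directly. If it does, treating every bright arrival as a neutrophil would turn monocyte recruitment into apparent neutrophil swarming.

The starting name for the green cells is therefore myelomonocytic cells. A narrower name requires evidence from other markers, obtained as follows.

First, prepare ear skin suspensions from approximately three infected and three uninfected animals. Match the bacterial dose and time point to the films. This matching is essential, because separation in another tissue or on another day does not establish separation in the abscess.

Second, apply a viability dye and antibodies against CD11b, Ly6C and Ly6G. The Ly6G reagent should be clone 1A8. Anti-Gr-1 clone RB6-8C5 reacts with both cell types and could make them seem more alike than they are.

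Third, draw the gates without consulting EGFP. Within the live CD11b-positive population, neutrophils express Ly6G, while inflammatory monocytes lack it and express abundant Ly6C.

Fourth, plot the two EGFP histograms on common axes for each group. Acquisition settings must be identical and the signal unsaturated, since a saturated detector erases real differences.

Finally, examine the separation. If it is clear in both healthy and infected skin, choose a threshold for the abscess and verify it against antibody-labelled cells on the imaging system. If the distributions overlap, either retain the collective name, leaving each subset's contribution open, or include a subset label in the films.

The student should thus run the staining comparison first, and add a neutrophil label to the imaging experiment unless the threshold passes both tests.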